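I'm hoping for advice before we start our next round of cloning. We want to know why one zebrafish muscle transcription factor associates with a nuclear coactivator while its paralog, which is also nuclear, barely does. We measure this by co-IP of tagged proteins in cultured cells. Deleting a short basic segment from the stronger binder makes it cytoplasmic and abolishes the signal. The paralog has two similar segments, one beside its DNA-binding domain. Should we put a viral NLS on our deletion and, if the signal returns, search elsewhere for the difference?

Start by changing a single residue in the stronger binder's own segment, at the third position of its NLS core, and add no viral signal. Find that position by aligning the segment to the four-residue classical monopartite core. Importin relies on the basic first, second and fourth residues and is fairly indifferent to the third, so this is your best chance of altering association while preserving import. A bipartite or nonclassical signal would need its tolerant positions mapped first.

Your proposed rescue could send you away from the very segment you are looking for. A viral NLS is also short and basic, and it might take over the segment's part in binding wherever you attach it. This explanation remains untested, and nobody knows how common misleading rescues are, but a returning band would not justify dismissing the segment.

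Build two versions, one with alanine and one with a milder replacement. For the latter, take the third residue from the paralog's NLS, provided it differs from yours.

Look at both under the microscope before interpreting any blot. Carry the nuclear ones into a coactivator co-IP, with the wild type and deletion as references and similar expression across samples. If association drops while the protein remains nuclear, the segment contributes something beyond import. If it holds, those particular replacements are tolerated, and the basic residues remain candidates for both jobs.

Then work in the other direction. Convert each of the paralog's two segments into the stronger binder's motif in separate constructs, confirm that localization has not shifted, and test for increased association. Do both, because the folded DNA-binding domain may restrict access to the segment beside it. Even a modest gain supports the motif's involvement. No gain is weak evidence, since access and flanking regions can matter too.

Describe a positive result as a contribution to association in cultured cells. Direct contact and relevance to fish muscle would each need separate experiments.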